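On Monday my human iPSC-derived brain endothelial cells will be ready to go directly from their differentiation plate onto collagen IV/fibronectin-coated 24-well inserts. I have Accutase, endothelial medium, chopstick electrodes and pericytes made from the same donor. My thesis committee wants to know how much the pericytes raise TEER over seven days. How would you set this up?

Seed every insert from one suspension containing 10 µM Y-27632. Fresh cells benefit from this ROCK inhibitor just as thawed ones do. Without it, even a confluent monoculture may reach only half its potential TEER, and pericytes repairing that damage can look like a doubling of barrier strength.

At 24 hours, give both compartments drug-free endothelial medium, and only then set half the inserts over pericytes. Measure daily, counting only gains above the treated monoculture as enhancement. The effect is poorly mapped across lines, so check yours by also running both groups without inhibitor.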